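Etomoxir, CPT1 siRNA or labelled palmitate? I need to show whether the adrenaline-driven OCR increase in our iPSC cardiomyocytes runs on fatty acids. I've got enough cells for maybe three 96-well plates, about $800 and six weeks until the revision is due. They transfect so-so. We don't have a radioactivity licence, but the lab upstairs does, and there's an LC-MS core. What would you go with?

I'd use low-dose etomoxir, backed by a small 13C-palmitate experiment. Skip siRNA, because partial knockdown would make a negative result uninterpretable.

1. Use the first plate for vehicle or 3 µM etomoxir, each with and without adrenaline. Supply about 100 µM palmitate on BSA, 0.5 mM carnitine and your usual glucose. Record an untreated baseline, then inject etomoxir from port A 30 minutes before adrenaline. Include your original medium too, to connect with your manuscript's data. Avoid high etomoxir doses, which disturb CoA and inhibit complex I.

2. Use the second for uniformly labelled 13C-palmitate, comparing vehicle, adrenaline and adrenaline plus etomoxir. Measure citrate and malate labelling at around 30 to 60 minutes, since a plateau can hide rate differences. Ask the core now about price, turnaround and how many wells to pool, as nine samples could take most of your budget.

3. Keep the third for repeating the OCR experiment, ideally with an independent differentiation.

Compare absolute OCR increases from both the untreated and post-etomoxir baselines, since a shift in resting OCR alone can look like inhibition, and check that the cells still beat. If the response survives etomoxir, they may have switched fuels, so include wells with 2 µM UK5099, alone and with etomoxir.

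If the core is too slow or needs too many cells, measure tritiated water release from labelled palmitate upstairs, provided their licence covers it. It is sensitive and measures oxidation more directly.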